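Anyone testing sheep for respiratory bacteria would expect undiluted swab DNA to give the most sensitive PCR. In fact, a tenfold dilution can uncover more carriers, because inhibitory material survives the extraction column. Abundant background DNA is a possible culprit.

Antimicrobial screens have a comparable difficulty. Acidic culture liquids rich in lactate can flatten the spectrum of a fluorescent sensor, by an unknown mechanism, unless they are neutralized first. Both assays are disturbed by something delivered with the sample.

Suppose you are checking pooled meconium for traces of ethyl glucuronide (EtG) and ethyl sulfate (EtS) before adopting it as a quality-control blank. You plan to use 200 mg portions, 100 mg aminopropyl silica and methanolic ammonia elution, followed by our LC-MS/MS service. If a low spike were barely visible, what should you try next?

A weak response from a concentrated biological extract need not mean too little target, since other constituents may be drowning it out. Meconium impurities, like the swab's inhibitors, come through the column, so loading more would add more of them. Traces would probably be missed and a positive pool accepted as blank. Dilution would spend scarce analyte, and there is no reason to expect neutralization to help.

We recommend changing the elution. After the usual methanol wash and drying, apply 1 mL of each fresh solution in order:

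- Collect EtS with 5:95 ammonium hydroxide (25%)/acetonitrile. Unlike methanolic ammonia, this leaves EtG and interferences bound.
- Remove interferences with 1% formic acid in methanol, then methanol. EtG stays behind. Dry for three minutes.
- Collect EtG with 3% formic acid in methanol.

Evaporate the fractions separately, and submit matrix-matched calibrators, because matrix effects beyond 20% can persist.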